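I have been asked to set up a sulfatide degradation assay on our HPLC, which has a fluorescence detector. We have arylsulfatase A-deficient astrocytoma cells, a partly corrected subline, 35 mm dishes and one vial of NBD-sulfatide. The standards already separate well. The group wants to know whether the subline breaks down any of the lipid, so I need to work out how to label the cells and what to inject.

I should deliver the lipid with FuGENE HD and inject extracts of the chase medium. Per dish, I will dissolve 5 nmol of NBD-sulfatide in 1.5 µL methanol, mix in 1.5 µL FuGENE HD, and add this to the culture. Being anionic, sulfatide can ride a cationic reagent as DNA does. I expect roughly three to four times the uptake albumin gives, though I must check that in our cells. After 6 hours I will wash, then chase for 18. Whatever the detector, cell extracts alone understate turnover, because the fluorescent products mostly leave.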